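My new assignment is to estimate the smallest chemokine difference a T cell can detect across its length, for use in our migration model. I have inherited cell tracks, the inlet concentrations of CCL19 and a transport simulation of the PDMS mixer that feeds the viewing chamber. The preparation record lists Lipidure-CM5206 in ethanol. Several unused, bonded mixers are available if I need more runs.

Most people would start by matching the tracks to the simulated gradient. That assumes CCL19 stays in solution, and I cannot assume it here. Lipidure laid down from ethanol can leave protein adsorption on PDMS almost unchanged. Losses could alter both the local concentration and the slope, and my detection threshold would inherit those errors.

I therefore need new runs with the polymer applied at 0.5 wt% from 10% ethanol and 90% chloroform by volume. Ten millilitres takes 71 mg. Presumably the swollen PDMS captures the chains as it contracts, which fits with the blocking surviving ethanol and heat.

In the hood, I'll use glass and PTFE to fill and empty the detached mixers, sacrificing one to find a brief exposure that avoids damage. Once their shape has returned and their weight has settled, I'll sterilise them and wash with buffer.

This recipe has only slim, albumin-based support, so I'll measure CCL19 recovery at our working concentration. Only then will I collect fresh tracks and fit the threshold.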